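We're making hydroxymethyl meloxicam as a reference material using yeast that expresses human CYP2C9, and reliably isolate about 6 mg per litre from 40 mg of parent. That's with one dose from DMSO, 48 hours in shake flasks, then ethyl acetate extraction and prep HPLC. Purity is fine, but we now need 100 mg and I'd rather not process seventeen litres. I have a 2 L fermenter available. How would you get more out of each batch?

I'd use the fermenter to grow much more biomass, then run the conversion at controlled pH with meloxicam fed gradually. You're isolating about 14% of theoretical, and shake flasks are usually short of both cells and oxygen. Reaching 25 to 35 mg per litre is a reasonable target and would finish the job in two or three 1.5 L runs.

First, assay the broth, pellet and extracted aqueous phase from one flask. Lots of remaining parent points to limited activity or solubility. Carboxymeloxicam means overoxidation, so harvest earlier. Product left in the water or pellet is the easiest gain: acidify to about pH 3 before extracting three times with ethyl acetate, and wash the cells with methanol.

Next, spend two days on a small screen with cells concentrated five- to tenfold in 100 mM phosphate with glucose, comparing pH 6, 6.8 and 7.4 at 40, 100 and 200 mg/L parent. Meloxicam is poorly soluble in acidic yeast medium, so some of your dose may be precipitating. Higher pH dissolves it but reduces uptake, hence the comparison.

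In the fermenter, grow fed-batch to an OD of roughly 50 to 100 at 28 to 30 °C and pH 5 to 5.5, keeping dissolved oxygen above 30% and maintaining plasmid selection. Add 0.5 mM 5-aminolevulinic acid during expression, and let glucose run out before inducing if you use a GAL promoter. Then shift to your best pH and keep a slow sugar feed going to supply NADPH. Add parent in 25 to 50 mg/L portions as HPLC shows it being used, keeping DMSO below 1% or using a fresh stock in dilute NaOH. Harvest when product plateaus.

If expression drops at high density, grow cells your usual way, concentrate them and reuse them for as many rounds as they stay active. Either way, capturing product from clarified, acidified broth on HP20 resin cuts the solvent handling, and collecting the parent peak during prep HPLC lets you feed it again.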